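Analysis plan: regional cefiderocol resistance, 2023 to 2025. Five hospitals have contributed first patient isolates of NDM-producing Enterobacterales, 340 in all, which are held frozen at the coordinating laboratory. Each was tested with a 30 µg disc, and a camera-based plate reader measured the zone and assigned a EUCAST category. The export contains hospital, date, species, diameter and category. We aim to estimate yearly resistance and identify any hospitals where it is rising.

Summing the exported categories could greatly overstate resistance and suggest spread where there is none. In these organisms, discs can read falsely resistant even below the area of technical uncertainty (ATU). A camera cannot correct this, because the likely causes are near-breakpoint MICs, disc brand and the iron available in the agar.

We will therefore accept only susceptible zones outside the ATU. Every other isolate, however small its zone, will undergo microdilution in iron-depleted, cation-adjusted Mueller-Hinton broth. MICs of 2 mg/L or less will count as susceptible, subject to the current breakpoint table.

For each hospital and year, susceptibility will equal clearly disc-susceptible plus MIC-susceptible isolates, divided by all isolates tested, with the method stated. Disc-only susceptibility will be labelled a provisional lower estimate, and no trends will be inferred until retesting ends.

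Most small zones may be reclassified, but the evidence covers few materials and clones, so we will apply no correction factor. We will tabulate MIC categories by zone band at each site and send some discordant isolates to a reference laboratory.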